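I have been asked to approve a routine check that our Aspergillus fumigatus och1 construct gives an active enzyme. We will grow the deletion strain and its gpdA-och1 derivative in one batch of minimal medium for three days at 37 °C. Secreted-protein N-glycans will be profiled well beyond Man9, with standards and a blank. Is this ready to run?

We are seeking an activity in one bare environment, which gives me pause, because a capacity can stay hidden when nothing calls on it. Lipid-anchored bonds between membranes look frozen at rest, for instance, yet move when water blisters stretch them. With native och1, the parent makes the extra glycans in Sabouraud broth but resembles the mutant in minimal medium, probably for lack of induction.

For that to mislead me, production would have to await a cue from the medium. Our construct uses gpdA, a constitutive promoter, and och1 driven this way yields its glycans in minimal medium too. I will approve the plan as written, and look for peaks present in the derivative and absent from the deletion and blank.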